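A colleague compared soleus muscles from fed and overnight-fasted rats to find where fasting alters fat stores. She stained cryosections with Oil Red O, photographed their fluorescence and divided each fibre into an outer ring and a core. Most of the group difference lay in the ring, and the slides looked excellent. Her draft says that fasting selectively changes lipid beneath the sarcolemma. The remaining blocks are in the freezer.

Published as it stands, this draft could assign a fibre-wide change to the ring alone. Oil Red O tends to exaggerate the peripheral share of lipid, possibly by staining membranes while its background obscures droplets. Expect it to reveal only about half the droplets that BODIPY 493/503 does. Attractive slides offer no protection, so the location needs confirming with BODIPY or electron microscopy.

She should recut the blocks, placing fed and fasted sections together on each slide. After fixation and labelling for laminin and fibre type, she should stain with BODIPY for 20 minutes in the dark. Imaging should follow within about a day, before droplet counts drift. She should excite at 488 nm and report the collection window, for example 570–650 nm, which lies above the green peak and is thought to favour triglyceride.

The analysis should use rings of both 2 µm and 5 µm, because the wider one may include more intermyofibrillar lipid. For ring and core, content is 100 × stained area / region area at uniform thresholds, accompanied by droplet size and density. Her claim depends on the region-by-feeding interaction, with rats as the replicates.

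Thirteen fibres per type per muscle is a starting minimum, to be refined by repeatedly subsampling a larger pilot. She should also follow individual fibres through serial sections, calculate 100 × SD / mean, and confirm that the fasting effect exceeds this variation. About 6% is a reasonable benchmark for BODIPY.

This advice rests on sparse human evidence, and BODIPY may have biases of its own. Applying the two dyes to neighbouring sections will show whether they disagree in rats. If she cannot restain, her whole-fibre comparison is the safer result. She should report the ring difference only as staining, acknowledge that changes in the core may have been missed, and remove the word "selectively".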